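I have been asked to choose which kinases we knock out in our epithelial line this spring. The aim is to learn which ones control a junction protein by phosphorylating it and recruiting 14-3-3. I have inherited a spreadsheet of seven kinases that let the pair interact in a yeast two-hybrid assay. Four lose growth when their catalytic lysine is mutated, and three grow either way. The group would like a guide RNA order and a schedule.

These scores arise whenever enough prey sits near the bait to fire a sensitive reporter. A kinase can achieve that by phosphorylating the bait, by holding both proteins, or by doing both. Since 14-3-3 binds many kinases, my three that grow either way could have a catalytic effect hidden behind a physical link. If I order guides for only four, no later knockout will reveal what I omitted.

So those three stay listed as undetermined, and the order waits on a sorting experiment. I'll retest all seven, removing only those that fail to repeat or grow without prey, and check kinase binding to 14-3-3 by co-immunoprecipitation. Then I'll express the junction protein in mammalian cells with each active kinase, its mutant or vector, at matched levels. I need two ratios: phosphoprotein stain over total protein for the immunoprecipitated bait, and bound over input in a recombinant 14-3-3 pull-down.

I'll order guides wherever the active kinase lifts both ratios above both controls beyond replicate scatter, whatever the spreadsheet says. The knockouts can then test whether the endogenous enzymes matter.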